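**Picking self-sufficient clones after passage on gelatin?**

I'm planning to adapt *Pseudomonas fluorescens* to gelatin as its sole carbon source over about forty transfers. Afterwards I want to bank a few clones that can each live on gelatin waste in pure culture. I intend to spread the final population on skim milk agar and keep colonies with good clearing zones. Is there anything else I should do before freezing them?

**Accepted answer**

Check that clearing really predicts self-sufficiency. In *P. aeruginosa* PAO1 passaged on casein, rpoS mutants can reach about a quarter of the population. They make normal halos but grow poorly alone because they lack the secreted aminopeptidase PaAP. They also outgrow cooperators when rare. If that edge comes from borrowing PaAP while skipping the expense of the RpoS regulon, your shared flask might reward something similar.

In PAO1, they show up by failing on ammonium-free M9 agar with 0.5% N-acetyl-L-glutamate (NAG) and 0.5% sodium pyruvate. That plate may or may not work for your species. Patch about 90 halo-positive clones from a late transfer onto it, beside your ancestor and its rpoS null mutant. PAO1 is read after 24 hours at 37°C, but use your strain's own growth temperature.

If the controls separate, adopt the plate and set aside clones with marginal or no growth. Sequence rpoS in a few, and grow them on gelatin alone and mixed 1:99 with a cooperator. If the controls look alike, skip NAG and bank only clones with intact rpoS that grow well alone on gelatin.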